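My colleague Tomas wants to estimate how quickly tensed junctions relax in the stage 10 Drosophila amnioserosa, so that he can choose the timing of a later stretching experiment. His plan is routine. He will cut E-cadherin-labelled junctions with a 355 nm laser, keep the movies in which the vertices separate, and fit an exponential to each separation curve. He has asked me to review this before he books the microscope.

Keeping only the movies that open is the telling detail, because that filter favours cuts that strike a nucleus. In this tissue, surrounding junctions normally move toward the wound. The occasional outward response accompanies cutting of the nucleus below, an association seen during ablations rather than tested by design. Many of these nuclei reach beneath neighbouring cells, so careful aim at a junction does not ensure a miss.

Tomas could therefore obtain a tidy time constant that he cannot attribute to the junction. Whether the damaged nucleus drives the movement or the junction above it really is stretched remains unsettled, and a better fit would not separate the two.

He should image Histone-RFP alongside cadherin, collect stacks at 0.3 µm spacing, and record nuclear damage for every shot. Projections from 0.8 s before and 4.8 s after cutting will give the direction, with uncut tissue showing drift. I recommend fitting only outward movements that leave nuclei intact. He should expect few, and if none remain, he should set his stretching schedule from a different measurement.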